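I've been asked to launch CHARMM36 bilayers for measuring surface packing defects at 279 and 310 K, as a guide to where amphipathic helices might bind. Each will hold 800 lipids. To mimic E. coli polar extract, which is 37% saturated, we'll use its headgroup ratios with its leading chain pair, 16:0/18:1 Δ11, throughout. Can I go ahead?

Box size is the customary objection, but 800 lipids leave plenty of room for defects this local.

What gives me pause is copying one majority pattern across a naturally varied assembly. Repetition distorts the overall makeup and probably lets neighbours close gaps that assorted shapes would leave open.

Half my chains would be saturated, and the rest identical. If the area shrinks too far at 279 K, I could undercount defects and wrongly decide that cold shuts helices out.

Dominant native chains alone can leave a bilayer over-ordered, so I'll rebuild. Using 72% POPE, 23% PG with two cy17:0 chains, and 5% cardiolipin (one cy17:0, one oleoyl, two 16:0) brings saturation to 39%, thanks to the PG having no saturated chain. It also moves the double bond to the non-native, more central Δ9 position, which can loosen packing. This hasn't held uniformly in other labs, and matching area needn't mean matching defects. I'll check both against the full composition over several temperatures, with microsecond replicates at 279 K.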